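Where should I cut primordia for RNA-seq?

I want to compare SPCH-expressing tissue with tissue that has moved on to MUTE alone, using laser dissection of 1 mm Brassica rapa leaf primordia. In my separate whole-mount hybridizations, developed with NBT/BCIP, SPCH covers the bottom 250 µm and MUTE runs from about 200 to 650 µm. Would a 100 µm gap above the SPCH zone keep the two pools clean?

You can't choose a gap from those images, because the upper pool may contain SPCH cells too. A precipitating stain captures the dense basal population but can miss single cells farther out. Your "MUTE alone" sample would then be a mixture, blurring the contrast you are paying to sequence.

Redraw the cutting map using fluorescent tyramide detection. Separate DIG hybridizations are fine for comparing regions. Peroxide-quench and block the washed samples, then bind mouse anti-DIG followed by a goat anti-mouse peroxidase conjugate, rinsing thoroughly after both. Develop in Alexa Fluor 488 tyramide under conditions that keep a sense probe dark. Give the tissue two days in ClearSee with 1% Calcofluor White, and acquire full-length confocal z-series.

Mark all epidermal cells holding clustered puncta in a dozen or so primordia per gene, expressing height as a proportion of total length. Cut a MUTE-only pool only where SPCH cells consistently drop out. If they never do, describe the experiment as basal versus distal.

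Don't just add a safety margin. Support for this effect is sparse, it needn't occur in every species, and its size can't be predicted.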